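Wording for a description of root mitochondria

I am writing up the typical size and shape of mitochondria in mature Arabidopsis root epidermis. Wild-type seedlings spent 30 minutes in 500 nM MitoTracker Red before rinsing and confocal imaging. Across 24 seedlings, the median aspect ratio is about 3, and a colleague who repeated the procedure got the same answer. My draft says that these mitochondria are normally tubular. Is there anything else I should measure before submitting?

You should measure roots that have never seen the dye. In Arabidopsis, MitoTracker Red can yield bigger, more elongated mitochondria than a fluorescent protein label does, so your preparation may contribute to the tubular shape. Your colleague used the same stain and would have reproduced any such effect.

The essential experiment is to image an unstained, stable line with a bright matrix reporter, using the same root zone, cell layer and lighting history. Base your description on those plants. Since a reporter can itself alter morphology, back up the main claim with a second one targeted to the outer membrane.

Support for the dye effect is narrow, its cause is unproven, and no dose is established as safe. If you want to keep using your protocol, test it as follows.

1. Assign reporter seedlings at random to 500 nM dye or solvent alone for 30 minutes. Rinse them alike and keep their time on the slide equal.

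2. Measure both sets through the reporter channel with identical segmentation settings.

3. Reduce each seedling to its median length, then take the mean for each set. The percentage bias is 100 × (stained / mock − 1). Get a confidence interval by resampling whole seedlings, and repeat for aspect ratio. A positive bias suggests that the organelles themselves have changed.

4. Compare the two channels within stained cells. A larger dye outline points toward a labeling or optical problem. Identical outlines do not clear the stain, because a mitochondrion that has really lengthened looks long in both.

5. If there is bias, cut the concentration and incubation time and try again. Accept a protocol only when the interval rules out a difference big enough to change your description.

6. Follow up surprising forms with electron microscopy of undyed roots, bearing in mind that a thin slice rarely captures full length.

If you must submit now, remove "normally tubular" and explain that your values describe stained mitochondria and may overstate native length.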